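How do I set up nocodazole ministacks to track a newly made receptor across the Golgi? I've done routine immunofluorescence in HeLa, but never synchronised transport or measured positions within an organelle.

I'd use a fluorescent RUSH version of your receptor with an ER hook, and measure its position between cis and trans markers in each ministack.

1. Transfect HeLa on #1.5 coverslips the day before, using biotin-free DMEM. Serum biotin can cause leakage, so keep an unreleased control.
2. Add 33 µM nocodazole (10 µg/ml) for three hours at 37°C, and keep it present until fixation.
3. Release with 40 µM biotin plus 100 µg/ml cycloheximide. Fix in 4% PFA at 0, 10, 15, 20, 30, 45 and 60 minutes.
4. Stain GM130 and a trans reference, such as TGN46.
5. Collect unsaturated z-stacks of dim cells with a 1.4 NA objective and roughly 60 nm pixels. Correct chromatic shift using multicolour beads, because it can rival the distances you're measuring.
6. In Fiji, subtract background and find each channel's centre of mass in isolated ministacks with clearly separated markers. Project the receptor's position onto the axis from GM130 (0) to TGN46 (1).

A plateau short of TGN46 at 25 to 40 minutes needn't mean the receptor skips the trans-Golgi network (TGN), because new cis arrivals and a TGN pool average to an intermediate position. Evidence that all cargoes enter the TGN is mixed, so check yours at 60 minutes or later, once the ER has emptied. If it still falls short, use immunogold electron microscopy before concluding bypass.

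Aim for around 100 ministacks from several cells per time point, across three experiments. Lei Lu's GLIM method describes this analysis, using GalT-mCherry as the trans reference.

If you can't make a RUSH construct, a short pulse of inducible expression works, with poorer synchrony. Practise first on a medial marker such as mannosidase II, which should fall between your references.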